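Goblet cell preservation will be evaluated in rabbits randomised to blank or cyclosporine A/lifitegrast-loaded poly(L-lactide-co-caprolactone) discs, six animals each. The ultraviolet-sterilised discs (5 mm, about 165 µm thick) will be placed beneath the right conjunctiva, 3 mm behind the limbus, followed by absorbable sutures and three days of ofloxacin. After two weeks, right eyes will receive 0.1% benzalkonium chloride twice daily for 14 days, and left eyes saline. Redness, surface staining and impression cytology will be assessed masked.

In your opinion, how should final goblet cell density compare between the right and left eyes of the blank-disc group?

Goblet cell density should be clearly lower in the right eyes. Two weeks of twice-daily 0.1% benzalkonium chloride damages the conjunctival epithelium and depletes goblet cells, a blank disc offers no drug protection, and saline should leave the left eyes near normal.

Only the right eyes undergo surgery, however, so the incision, sutures or polymer could contribute to the difference. To change the expectation, they would have to raise goblet cell numbers enough to offset the detergent. Any persistent irritation is more likely to lower them, and mainly over the implant. The disc is small and slowly degrading, and the wound has two weeks to heal before dosing and four before final sampling, whereas benzalkonium chloride reaches the whole surface daily. Both randomised groups also share the surgery, so the test of drug benefit remains fair.

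The expected reading holds. Blank-disc right eyes should have markedly fewer goblet cells than their fellow eyes, mainly because of benzalkonium chloride, along with more redness and surface staining.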